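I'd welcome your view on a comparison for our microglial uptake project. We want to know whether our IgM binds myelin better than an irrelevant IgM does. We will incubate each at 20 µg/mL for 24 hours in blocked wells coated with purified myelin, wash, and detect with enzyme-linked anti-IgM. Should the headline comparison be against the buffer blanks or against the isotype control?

Measuring against another reagent always raises the question of whether that reagent pulls the baseline down and flatters the test. In a day-long uptake assay it can: microglia given control IgM may take up less myelin than those given vehicle, so an inactive antibody seems to stimulate them.

That requires living cells with an ongoing activity to reduce. Your wells contain only a coating of myelin, and the signal is retained IgM, so there is no basal uptake to suppress. Whatever the irrelevant antibody leaves behind represents the general stickiness that you want to discount, which buffer alone would miss.

Use the isotype comparison. Subtract the blanks as you normally would, compare the two IgMs at equal concentration, and report a reproducible excess as binding above the isotype level.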